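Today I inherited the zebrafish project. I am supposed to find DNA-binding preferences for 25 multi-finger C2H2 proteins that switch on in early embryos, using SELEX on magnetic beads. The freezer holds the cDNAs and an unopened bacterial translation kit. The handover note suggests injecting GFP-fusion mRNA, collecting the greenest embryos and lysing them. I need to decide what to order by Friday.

I will order wheat germ extract and make the proteins in that first. With human finger arrays, it yields a motif about every other time, some three times as often as human cell lysate and five times as often as bacterial translation. That argues against opening the freezer kit, and it undermines my instinct that fish protein must be best from fish.

I therefore need an SP6 vector with N-terminal eGFP, array-only versions of the biggest proteins, and 5 µL of coupled reaction for each selection in each cycle. I will capture with anti-GFP beads and keep zinc in the binding buffer.

Picking green embryos would only tell me that the tag was made. Even a clean blot would not predict enrichment, so my measure of success will be a reproducible motif.

I am borrowing approximate human figures, and I cannot be sure they apply to zebrafish. I will put several matched constructs, including a known binder, through both extract and lysate in one run. Otherwise, lysate stays my fallback.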